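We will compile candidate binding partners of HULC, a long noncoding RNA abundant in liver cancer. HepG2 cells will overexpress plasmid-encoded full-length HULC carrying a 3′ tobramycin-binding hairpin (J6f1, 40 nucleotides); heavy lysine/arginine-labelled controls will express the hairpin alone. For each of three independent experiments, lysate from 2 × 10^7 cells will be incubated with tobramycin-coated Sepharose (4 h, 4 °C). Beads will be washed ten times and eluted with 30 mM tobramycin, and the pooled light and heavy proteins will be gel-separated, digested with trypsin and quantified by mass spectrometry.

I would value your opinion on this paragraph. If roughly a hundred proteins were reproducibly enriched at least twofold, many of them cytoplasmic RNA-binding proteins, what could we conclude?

I start from what tobramycin affinity purification was built for: in vitro transcripts assembled into stable splicing complexes in extract. It relies on an accessible, folded aptamer, enough tagged RNA, and complexes that survive washing. HULC is only about 500 nucleotides long and will be overexpressed, so supply should be adequate, although four hours of binding and ten washes will favour stable associations.

Could the tag make this a different RNA? To spoil the list, it would have to refold much of HULC or send it to another compartment. A compact, 40-nucleotide terminal hairpin is more likely to fold on its own, and proteins that bind the hairpin itself should appear in both channels. I might lose a few partners near the 3′ end, but wholesale distortion seems unlikely. Recovering cytoplasmic proteins also fits HULC's usual location.

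Unlike nuclear extract, whole-cell lysate is rich in ribosomes, which bind aminoglycosides. That background could be substantial, but both purifications use the same resin, so it should give ratios near one. It would cost sensitivity rather than create a hundred reproducible twofold enrichments.

What the control cannot match is a much longer RNA. Abundant RNA-binding proteins could easily prefer any 500-nucleotide transcript twofold over a hairpin, in the cell or after lysis. I expect some hits of this kind, which limits claims of selectivity but is acceptable in a candidate screen.

I would conclude that you have a credible list of proteins that copurify, directly or indirectly, with overexpressed tagged HULC, and the paragraph is sound for that purpose. The list would not yet establish direct, selective or functional binding. I would follow up the best candidates by immunoprecipitating them and measuring endogenous HULC, and use an unrelated tagged RNA of similar length before calling any of them HULC-specific.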